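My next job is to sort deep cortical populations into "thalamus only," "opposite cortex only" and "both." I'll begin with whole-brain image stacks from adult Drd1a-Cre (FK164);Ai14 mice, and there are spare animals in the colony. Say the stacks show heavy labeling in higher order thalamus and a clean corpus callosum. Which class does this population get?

I can take the thalamic target straight from the stacks. The word "only" is what needs work, because it asserts an absence. I'm tempted to treat the thalamus as my positive control, but this very line shows callosal fibers with viral GFP while looking empty there with Ai14.

So I need surgeries. I'll slowly deliver 200 nL of AAV2-CAG-Flex-ArchT-GFP into one hemisphere and pause five minutes before withdrawing. I'll spread motor, somatosensory and visual sites across mice, make sure some injections are large and bright, and note how far each extends. Somatosensory sites alone could mislead me, as they reveal crossings inconsistently.

After three to four weeks I'll perfuse and image serially. Besides the midline, I must search the mirror area, where visual injections can yield branches with no traceable crossing.

Could the virus label the wrong cells? It might, so I want tdTomato in the green somata and no GFP in an identically injected Cre-negative littermate. Otherwise I'll drop the dose and redo it.

For now I'll write "thalamic, with no callosal axons detected by Ai14." If crossed axons pass those controls, the population goes under "both."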